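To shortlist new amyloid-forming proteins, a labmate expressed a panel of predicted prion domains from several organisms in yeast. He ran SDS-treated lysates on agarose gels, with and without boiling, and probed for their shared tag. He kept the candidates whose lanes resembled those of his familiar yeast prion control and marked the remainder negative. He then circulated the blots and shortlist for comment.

Matching the control is too strict a test. An unfamiliar amyloid may dissolve only partly in boiling SDS, or may stay out of the gel until it has been boiled.

He should reread each pair and retain any candidate with a polymer smear under either treatment, even when the unheated lane is empty or shows just monomer. Collapse is required only of the heat-sensitive control, where it verifies the heating. Evidence for these unusual patterns is limited, so restored candidates especially need independent support, such as thioflavin T staining in cells.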